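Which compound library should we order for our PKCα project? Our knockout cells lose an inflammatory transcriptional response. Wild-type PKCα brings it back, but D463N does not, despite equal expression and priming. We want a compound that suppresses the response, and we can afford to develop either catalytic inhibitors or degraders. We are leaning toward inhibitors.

Hold the order, because you have not shown that catalysis is required. D463N binds ATP over 1,000-fold more weakly than wild type and can lose non-catalytic functions, while equally inactive D463H mimics or exaggerates wild type.

Titrate ATP binding and repeat the rescue with both at endogenous levels. If D463H rescues without overshooting, degraders look more promising. If both fail despite near-normal D463H regulation, inhibitors are better supported. Labs disagree on how general this difference is, so check it in your cells before spending.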